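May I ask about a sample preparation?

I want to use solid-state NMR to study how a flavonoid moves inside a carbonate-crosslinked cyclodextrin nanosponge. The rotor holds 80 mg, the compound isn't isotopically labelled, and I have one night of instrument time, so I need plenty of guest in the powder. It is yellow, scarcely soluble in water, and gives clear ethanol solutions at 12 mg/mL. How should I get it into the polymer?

You are trying to pack a solid host with something that the customary liquid can hardly dissolve. In that position it is tempting to protect the binding equilibrium at all costs. Yet entry probably depends on the concentration in solution, and a network can hold molecules in its mesh as well as at specific sites.

If you stirred in water and freeze-dried the supernatant, I would expect only a few percent flavonoid. Its signals could be lost beside the polymer's, wasting your night.

I'd load from absolute ethanol and filter, which can give roughly ten times as much. The gain reflects both solvent and recovery, and isn't established across flavonoids, so assay small water and 50% ethanol batches too. Once you've seen that ethanol leaves your polymer insoluble and workable, combine 2 g flavonoid, 200 mL ethanol and 1 g carrier, dissolving the flavonoid first. Stir in darkness for 48 hours at room temperature, filter, and allow three days' drying at 25 °C.

Drug dried onto the outside would mislead you about motion within. Before filling the rotor, compare the product with a matching physical mixture by electron microscopy, where only the mixture should show crystals.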